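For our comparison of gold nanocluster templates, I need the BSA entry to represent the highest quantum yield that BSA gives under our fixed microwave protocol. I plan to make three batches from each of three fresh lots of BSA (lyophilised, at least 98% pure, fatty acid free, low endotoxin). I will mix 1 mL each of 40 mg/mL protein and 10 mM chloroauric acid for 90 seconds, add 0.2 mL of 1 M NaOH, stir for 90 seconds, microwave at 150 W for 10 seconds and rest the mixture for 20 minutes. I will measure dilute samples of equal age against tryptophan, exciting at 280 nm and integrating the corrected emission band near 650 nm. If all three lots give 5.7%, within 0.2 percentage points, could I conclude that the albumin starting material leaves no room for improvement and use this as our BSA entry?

Agreement across nine batches would show that your synthesis is reproducible and that this grade of BSA varies little between lots. Dilute samples limit inner-filter errors, equal ages control for cluster maturation, and spectral correction addresses the large gap between tryptophan emission and 650 nm. Any remaining calibration error should affect your samples similarly, so I would be comfortable with 5.7% for that material.

Your claim of a maximum depends on what those lots have sampled, though, and all three are fatty acid free. Albumin normally carries fatty acids in several hydrophobic pockets, and their binding changes its conformation and stabilises it against heat. Removing them therefore changes how the template behaves as well as how pure it is. Three lots stripped of the same ligands could agree closely while all falling short of another form of BSA.

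Would that difference survive your strongly alkaline conditions? The hydroxide will unfold much of the protein and could erase some of it. However, the gold first meets the albumin before you add base, and the whole preparation takes under 25 minutes, with only ten seconds of heating. How quickly cysteines and reducing tyrosines become accessible could well determine which clusters form and how tightly the protein shields them. With excitation at 280 nm, protein that carries no emitting cluster also absorbs light, so a change in the fraction forming clusters would move your measured yield too.

I can't tell you whether bound fatty acids would raise the yield, or by how much. If they do, your entry would understate BSA, and another template could appear better merely because of the albumin grade you chose.

So I would not conclude that there is no room for improvement. Before fixing the entry, run triplicate batches of an equally pure BSA that has not been defatted, and of one current lot reloaded with fatty acid, alongside its mock-treated counterpart. Enter the highest reproducible value, name the preparation, and describe it as the best among those tested.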